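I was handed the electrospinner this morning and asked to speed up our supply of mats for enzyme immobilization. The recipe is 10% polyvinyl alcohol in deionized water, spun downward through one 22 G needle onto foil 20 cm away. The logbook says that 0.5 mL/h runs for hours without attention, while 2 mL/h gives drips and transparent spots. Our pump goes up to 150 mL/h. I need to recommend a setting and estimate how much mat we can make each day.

My first question is whether those drips mark the true ceiling. I know that ethyl cellulose in aqueous ethanol can pass through a bad stretch and settle down again at 100–150 mL/h, with its cone tucked inside the needle. The likely explanation is that quick flow keeps the tip from drying shut, while escaping ethanol leaves the polymer in a water-rich liquid that cannot dissolve it.

My only solvent is water, though. There is no ethanol to flash off, and whatever liquid remains in the jet still dissolves the polymer. I have no clogging at slow feed to overcome, either. These fibers have to form by drying, and running the pump flat out would just flood the foil. I'll tune it the conventional way.

First I'll ground the collector, keep the logbook's voltage, and note temperature and humidity, since damp air will slow the drying. Then I'll confirm the 0.5 mL/h baseline and move up by 0.2 mL/h at a time, using fresh foil and waiting for the cone to settle. Once I see repeated drips or wet marks, I'll stop climbing.

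At the best two settings, I'll collect for an hour, because ten minutes would give very little to weigh. I'll vacuum-dry both mats and divide each mass by feed rate times collection time times grams of polymer per milliliter. That tells me what fraction actually reaches the foil.

Next I'll look at both under the electron microscope for beads and merged junctions. My recommendation will be the quickest feed that gives separate, smooth fibers and does so again on another day.

For the daily estimate, I'll multiply measured dry output by running hours. If 1 mL/h works, about 0.1 g/mL over eight hours allows at most roughly 0.8 g. Should the group need more, I'll ask for extra needles.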